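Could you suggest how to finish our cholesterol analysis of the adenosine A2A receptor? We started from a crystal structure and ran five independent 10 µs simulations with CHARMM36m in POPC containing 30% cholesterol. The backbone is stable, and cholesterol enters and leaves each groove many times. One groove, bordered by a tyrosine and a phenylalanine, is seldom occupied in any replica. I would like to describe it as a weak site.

Your force field, CHARMM36m, is all-atom, so the standard occupancy analysis is appropriate.

An empty groove bordered by aromatics would need more scrutiny in Martini 2.2 with ElNeDyn. There, springs hold the backbone while a coarse-grained side chain can swing artificially into the membrane and alter binding. One would compare its orientation with an atomistic reference and restrain it if the flip proved false. Your runs have neither that network nor those simplified side chains, and restraining the rings could suppress real motion.

Proceed as follows.

1. Discard equilibration and define one contact criterion for all grooves.
2. For each replica, divide the number of frames with cholesterol bound by the number analyzed.
3. Report the mean and its standard error, which is the standard deviation across replicas divided by √5.
4. Confirm that the ranking survives a modest change of cutoff and holds in both halves of the runs.

Repeated entry and exit argues against cholesterol simply failing to find the groove. If the ranking holds, call the site weak at this membrane composition.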